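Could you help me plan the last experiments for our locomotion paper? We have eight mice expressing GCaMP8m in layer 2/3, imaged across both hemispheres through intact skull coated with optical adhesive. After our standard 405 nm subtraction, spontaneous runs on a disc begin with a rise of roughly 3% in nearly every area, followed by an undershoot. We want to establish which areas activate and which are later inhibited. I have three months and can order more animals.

Spend those animals on a matched GFP control first. Through cleared skull, running can produce a quick brightening and a slow fall without any calcium indicator, because blood absorbs light going in and coming out. This can amount to a few percent, inflating activation and imitating inhibition. Your subtraction may not remove it, as absorption and penetration depend on wavelength.

1. Prepare mice expressing only GFP in layer 2/3. Match the adhesive, optics and disc training, so that they experience the same optical changes.

2. Fit glass windows in place of the dorsal skull in some animals of both groups, if you can. Expect the fast artifact to largely disappear and the slow one to remain, so windowed mice need their own GFP controls.

3. Run every recording through identical code, including the 405 nm step. Calculate ΔF/F = (F − F0)/F0, with F0 taken from stillness before the run. Compare onset-aligned traces area by area at similar speeds.

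4. Examine corrected GFP traces during both the rise and the undershoot. Any departure from flat estimates the remaining artifact. If you tune the correction on GFP mice, test it on others that you held out.

5. Subtract the GFP mean from the GCaMP mean. Obtain intervals by resampling mice and then onsets within mice. The difference is approximate because brightness and background vary between groups, so accept only responses clearly beyond the control.

6. Where possible, contrast conditions with matched movement, which should share much of the artifact. Confirm your key areas with two-photon imaging of cell bodies or electrophysiology.

Some of your rise is probably real, since running activates cortex broadly. The warning about 405 nm also rests on one laboratory's controls, and your correction is reasonable if it passes step 4. Until then, leave the amplitude, timing and extent of the neural response open.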